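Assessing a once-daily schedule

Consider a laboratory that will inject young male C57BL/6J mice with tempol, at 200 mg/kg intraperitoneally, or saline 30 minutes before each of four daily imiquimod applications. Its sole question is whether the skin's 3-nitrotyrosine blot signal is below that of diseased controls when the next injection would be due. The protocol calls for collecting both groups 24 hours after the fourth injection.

This schedule fits the question. Waiting a day misleads when one asks whether tempol affects the marker at all, since the signal falls within 30 minutes and recovers to diseased levels by 24 hours. Here, the end of the dosing interval is exactly what matters.

Collect as planned, with equal time since cream in both groups. Snap-freeze the skin, blot it, and compare whole-lane intensities normalized to GAPDH. Expect similar values, and if they are similar, report that no suppression is detectable when the next dose is due.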